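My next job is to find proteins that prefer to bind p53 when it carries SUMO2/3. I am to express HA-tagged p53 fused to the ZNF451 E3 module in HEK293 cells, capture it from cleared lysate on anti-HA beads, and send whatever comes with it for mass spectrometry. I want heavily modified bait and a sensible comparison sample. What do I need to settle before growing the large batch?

What matters most is how much SUMO2/3 sits on each unit of bait. My reflex would be to protect it with MG132, but 4 hours at 20 µM actually leaves less SUMO2/3 signal on this fusion when it comes from cleared HEK293 lysate. Total fusion doesn't change significantly, so an HA blot alone wouldn't warn me, and I could miss the binders I'm after.

The drug also reduces free SUMO2/3. Perhaps that starves the module, which needs one SUMO to transfer and another on the back of the E2, but I don't need to know the cause to choose a protocol.

Experience with proteasome inhibitors varies from lab to lab, so I'll check our cells first. I'll split one transfection between MG132 and vehicle, then extract each with both my pulldown buffer and hot SDS. The SDS samples will include any conjugates I would otherwise spin away. After diluting the detergent, I'll immunoprecipitate and calculate SUMO2/3 signal divided by HA signal.

A higher ratio with MG132 means I keep it. An unchanged ratio, or a lower one in both extracts, means I drop it. If it is lower only in pulldown buffer, I'll switch to hot SDS for measuring modification. Hot SDS breaks up complexes, though, so the partner capture must stay native, and in that case I'd do it without the drug.

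For the comparison bait, I'll disable both SUMO-interacting motifs with four alanine substitutions apiece. A single-motif mutant still gets modified in cells and could bind the very proteins I want to identify. I'll verify the double mutant by immunoprecipitation, since a clean lysate lane can hide weak modification.

I'll grow the large batch with the intact and double-mutant baits, and it gets no MG132 unless the pilot shows a better ratio in my pulldown buffer.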